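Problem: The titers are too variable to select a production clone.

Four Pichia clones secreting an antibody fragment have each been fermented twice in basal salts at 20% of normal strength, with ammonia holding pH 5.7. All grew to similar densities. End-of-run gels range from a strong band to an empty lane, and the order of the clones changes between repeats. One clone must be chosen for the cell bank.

The telling detail is that the medium was diluted fivefold with no ammonium salt added. Initial ammonium in mM is approximately 1.1 × phosphoric acid − KOH + ammonium from added salts. Here that is 1.1 × 78 − 14 + 0, or about 70 mM, enough for just 12 g/L of dry cells. The base pump corrects pH and does not guarantee a nitrogen reserve.

Under these conditions, proteolysis can set in without warning and consume the whole product. Averaging more such runs could simply favor whichever clone was harvested before it began.

Action: Repeat the ranking with ammonium chloride in every vessel from the beginning. Waiting for a daily test to show trouble risks an irreversible loss.

1. Prepare a common medium containing, per liter, 5.3 mL of 85% phosphoric acid, 0.8 g KOH, 0.2 g calcium sulfate, 3.5 g potassium sulfate and 2.8 g magnesium sulfate heptahydrate. Keep glycerol and trace salts as usual.
2. **Add 5 to 6 g/L ammonium chloride before bringing up the pH with ammonia.**
3. Sample at intervals of a few hours through the glycerol feed and induction. Test ammonium promptly, and supplement any vessel that is heading for exhaustion.
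4. Run the supernatants reduced, because a nicked fragment can look whole while its disulfides hold. A band that forms and later vanishes points to degradation.
5. Where damage persists with ample ammonium, induce for less time and at lower density.
6. Rank the clones by intact fragment at their best harvest times, and bank one that performs reproducibly.

Cautions: Starting conductivity rises by around 12 mS/cm, so dilute or diafilter ahead of ion exchange. The remedy has not been established by controlled comparison, and the link between starvation and protease release remains a hypothesis. Your serial gels will show whether it protects this fragment. Minor clipping may remain.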